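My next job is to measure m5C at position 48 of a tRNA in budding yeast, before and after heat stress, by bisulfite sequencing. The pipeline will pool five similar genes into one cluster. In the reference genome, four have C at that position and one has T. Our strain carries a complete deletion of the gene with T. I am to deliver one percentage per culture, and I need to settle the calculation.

The reference alignment gives me a moment's pause. When a cluster expresses both C and U at a position, retained Cs may come from misread U, as is suspected for position 20 of zebrafish Met-CAT. In that situation I would have to trace the Cs to particular members before calling m5C or correcting for dilution.

What counts, though, is the RNA in our cells. The only gene with T has been deleted, so every transcript in this cluster starts with C48. In the expression f·m + (1−f)·e, the share encoding C, f, is 1. The term for misread U vanishes whatever the misreading rate e might be, and retention equals m, the fraction resisting conversion.

That also means I should not divide by four fifths, since a missing gene dilutes nothing. There is no reason to sort reads by member or to make extra libraries to trace them. I will do my routine check that nearby unmethylated cytosines convert, then report C/(C+T) at position 48 for each culture and compare heated with unheated cells.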